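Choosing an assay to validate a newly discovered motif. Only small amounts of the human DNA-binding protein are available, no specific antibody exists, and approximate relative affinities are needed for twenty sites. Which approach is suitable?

I'd use a competition EMSA. It needs no antibody, typically uses nanograms of protein per lane, and compares all twenty sites using one labeled probe.

1. Make a fluorescent 25 to 30 bp duplex carrying your best site, plus unlabeled duplexes for all twenty with identical lengths and flanks.
2. Titrate protein against about 1 nM probe and choose an amount that shifts 30 to 50%.
3. Compete with each site at five or six concentrations, spanning roughly 1 to 1,000 times the probe. Premix the DNAs before adding protein so that everything competes fairly.
4. Incubate for 30 to 60 minutes, then run a cold 6% native gel in 0.5× TBE, omitting EDTA for a zinc-finger protein.
5. Fit IC50 values and divide the reference site's value by each one for approximate relative affinity. Repeat on another day.

Include the unlabeled reference on every gel, and a core-motif mutant, whose failure to compete is your evidence of specificity. If the protein is in lysate, add a mock-lysate lane. To save material, screen all twenty at one competitor concentration first.

Fluorescence anisotropy in 384-well plates is faster if the protein is pure and you can spare more, and it suits complexes that fall apart in gels. If protein is extremely scarce, Spec-seq ranks all the sites in one pooled reaction by sequencing the bound and unbound bands.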